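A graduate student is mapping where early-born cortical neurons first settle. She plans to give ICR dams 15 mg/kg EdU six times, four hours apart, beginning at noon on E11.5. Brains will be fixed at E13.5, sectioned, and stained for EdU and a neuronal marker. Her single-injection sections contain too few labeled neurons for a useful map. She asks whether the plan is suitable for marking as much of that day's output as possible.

A hasty review would cut her to four injections, sacrificing sampling frequency to protect a birth that will never take place.

**1. When would her schedule be a serious problem?**

It would be a problem if the offspring had to be delivered and reared. In ICR dams, six such injections during E11.5–E12.5 can lose almost all pups to stillbirth or abandonment. Experiments needing adults should start with four injections of 15 mg/kg, six hours apart.

**2. Which fact decides her case?**

She fixes the brains at E13.5. Neither delivery nor nursing stands between the injections and her measurement, so she can choose the interval for S-phase coverage.

**3. How should she proceed?**

She should inject as planned at noon, 16:00, 20:00, midnight, 04:00, and 08:00. She can then map double-positive cells at matched rostrocaudal levels and compare their density with her single-injection sections. EdU can still harm tissue, so she should check embryo size, cortical thickness, and cell death against vehicle controls.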